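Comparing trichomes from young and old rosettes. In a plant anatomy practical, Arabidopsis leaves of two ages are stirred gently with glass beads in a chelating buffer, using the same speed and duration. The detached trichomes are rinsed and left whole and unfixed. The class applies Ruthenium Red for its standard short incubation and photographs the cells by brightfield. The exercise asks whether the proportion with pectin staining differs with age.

Keep the standard incubation and score the photographs directly. Gentle release calls for extra staining time when the dye is Toluidine Blue O. With that reagent, stirred trichomes are mostly faint after 5 minutes and require roughly an hour, whereas vortexed ones colour promptly, probably because they are damaged.

This class used Ruthenium Red, whose staining of trichomes is not visibly altered by the choice between stirring and vortexing. There is consequently no reason to import the longer incubation or to repeat the isolation.

Agree beforehand on what counts as a pink or red wall, and apply that standard to images taken under the same illumination. Disregard coloured clumps stuck to the outside, since these are probably fragments of leaf. For each preparation, divide the number of positive trichomes by the total examined, keeping unstained cells in the total. Then compare the two ages across independent preparations. A consistent difference can be reported as a difference in pectin staining, although measuring the amount of pectin would require chemical analysis.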